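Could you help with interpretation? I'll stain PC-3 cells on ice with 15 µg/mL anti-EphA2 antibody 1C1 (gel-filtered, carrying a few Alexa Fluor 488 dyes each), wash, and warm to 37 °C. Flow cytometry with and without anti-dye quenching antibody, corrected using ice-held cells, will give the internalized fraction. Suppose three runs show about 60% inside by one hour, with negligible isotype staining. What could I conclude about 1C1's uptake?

The dye is the first thing that could be doing more than its intended job. Alexa Fluor 488 adds negative charge and usually modifies lysines, so heavy labelling can weaken binding or change an antibody's stickiness. To account for 60% uptake, though, it would have to create a substantial entry route of its own. That is unlikely with a few hydrophilic dyes per IgG, free dye removed by gel filtration and negligible staining by a similarly labelled isotype. Its fluorescence is also largely insensitive to endosomal pH.

The quenching antibody could crosslink surface 1C1 and drive uptake, but only if it were present while the cells were warm. Added afterwards on ice, it has little opportunity, and your ice-held cells correct for incomplete quenching. The chilling itself may delay uptake for a few minutes on rewarming, which matters little at one hour.

Washing leaves the cells in antibody-free medium, so some 1C1 could dissociate during the incubation and make the internal share of the remaining signal look larger. A substantial loss would be needed to change the picture, and bivalent binding makes that less likely. Your unquenched samples already measure it: if total fluorescence stays near its starting value, the percentage also applies to the antibody originally bound.

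You could conclude that 1C1 is efficiently internalized by PC-3 cells, with about 60% of the cell-associated label inside after one hour at 37 °C, consistent with EphA2-mediated endocytosis. The labelling is unlikely to have distorted that appreciably. Because 1C1 is an EphA2 agonist, this describes uptake of the antibody-engaged receptor and should not be read as its resting turnover. The figure is net accumulation after any recycling, and showing lysosomal delivery would take a separate measurement.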